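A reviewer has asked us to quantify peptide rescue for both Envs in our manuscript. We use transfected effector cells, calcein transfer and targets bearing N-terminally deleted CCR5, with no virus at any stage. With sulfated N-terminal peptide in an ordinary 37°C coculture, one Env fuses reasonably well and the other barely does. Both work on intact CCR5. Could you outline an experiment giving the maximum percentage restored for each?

Give each Env time to assemble with the peptide and receptor before you allow fusion. The essential condition is that peptide be present for that whole period. The bottleneck appears to be engagement of deleted CCR5, which takes hours and starts only with peptide bound. Your weak Env may simply inactivate first at 37°C, and a preincubation with peptide added near the end would leave it little better off.

Begin by establishing arrest temperatures for each Env with each receptor, including peptide with the deleted one. Take the highest temperature that prevents fusion, probably about 27°C for deleted CCR5 and 18°C for intact. Sharing an 18°C incubator would handicap the deleted receptor. Measure surface CCR5 as well, and match or disclose it, because a difference of about twofold can substantially alter assembly.

On the day, combine effectors, targets and 200 μM peptide in one step. In parallel, prepare peptide-free deleted targets and intact references. Incubate each at its arrest temperature for two hours, transfer to 37°C for another two without changing the medium, and take images.

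Count fused cells (A) and unfused targets touching an effector (B), giving F = A / (A + B). For each Env, the percentage restored is 100 × [F(deleted with peptide) − F(deleted alone)] / F(intact).

Show the reviewer three checks. First, wells receiving saturating gp41 fusion inhibitor right before the transfer should have virtually no calcein spread. Second, direct-coculture wells and wells given peptide for only the last 30 minutes of the hold will reveal whether the schedule helps. This matters because the timing has little support beyond one Env, and inactivation is an inferred explanation. Third, a series of hold lengths must reach a plateau to justify the word "maximum."

The weak Env could rise severalfold, while the stronger one will probably gain less. Label these values as rescue capacity under favorable conditions, and retain your original data to describe behavior at 37°C.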